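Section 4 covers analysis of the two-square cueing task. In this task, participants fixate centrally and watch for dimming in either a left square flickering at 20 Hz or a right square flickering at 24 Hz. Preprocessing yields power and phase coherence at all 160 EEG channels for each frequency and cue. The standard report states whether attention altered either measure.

Test attention across the entire scalp with a cluster-based permutation test.

1. Keep every channel, because effects can be ipsilateral while responses, even pooled ones, peak contralaterally.
2. Subtract unattended from attended per participant, square, and measure to isolate attention.
3. Sum neighbouring, like-signed paired t-values reaching p < .05, because effects span channels.
4. Compare absolute sums with the maxima from at least 1,000 random whole-map sign flips, requiring p < .0125 to cover four tests.
5. Plot conditions beside differences, because evidence for displacement is limited and contralateral gain also occurs.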